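Dear colleague,

Extraction in the detergent SDS is intended simply to dissolve proteins for a gel. With those that weave repeatedly through a membrane, even moderate warming can bind most of the material into aggregates. These resemble a glycosylated form, while the real single chain looks like a minor component.

Likewise, a lysate used to synthesise a protein may add phosphates unasked. When extensive phosphorylation rescues that protein from destruction, it enters a degradation assay partway to protection, and too little seems degradable. Both times, routine handling contributes something that gets credited to biology.

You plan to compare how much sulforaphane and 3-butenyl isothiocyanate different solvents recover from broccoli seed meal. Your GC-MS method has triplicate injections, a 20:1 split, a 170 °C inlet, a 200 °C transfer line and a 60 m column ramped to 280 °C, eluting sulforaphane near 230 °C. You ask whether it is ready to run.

Consider how long your sample sits in harsh conditions before detection. A stage regarded as mere delivery has time to turn one susceptible species into another.

For you that stage is the column. Sulforaphane will dwindle like the single chain, and the 3-butenyl isothiocyanate made from it could pass for something your solvent recovered. Unlike the protein extraction, however, this needs no general cooling, because sulforaphane tolerates brief heat.

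Please change the oven first. Sulforaphane decomposes extensively on a column this hot, so hold at 150 °C until it has completely eluted, and only then go to 280 °C. Raise the inlet to 225 °C, which loses under 1% at your split, and the transfer line to 250–290 °C. Then inject pure standard and plot m/z 113 from start to finish. A small early product peak doesn't clear the column. Look for a broad hump just before sulforaphane, and begin your comparison once it is absent.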